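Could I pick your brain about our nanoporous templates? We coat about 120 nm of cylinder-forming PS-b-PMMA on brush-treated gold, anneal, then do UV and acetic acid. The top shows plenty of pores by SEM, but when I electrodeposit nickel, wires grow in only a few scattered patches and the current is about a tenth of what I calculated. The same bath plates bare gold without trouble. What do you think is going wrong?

Most likely, few of your pores reach the gold. SEM from above only shows their mouths, and your current suggests that roughly a tenth of the expected area is plating. I'd consider these causes, in order:

1. The cylinders don't span the film. At 120 nm, they can stand up at the surface but bend or lie flat underneath, especially if the brush isn't neutral. Hydroxyl brushes graft poorly to gold, and thiol anchors can fail during annealing. Try a crosslinked neutral mat and a thinner film.
2. The pore floors are covered. Even a few nanometres of brush or PMMA residue will insulate the gold. Try 5, 10 and 20 seconds of low-power oxygen reactive ion etching, checking how much PS you lose. A mat needs this step too.
3. The bath isn't wetting the hydrophobic pores. Prewet with ethanol, exchange into water and transfer to the bath without letting the surface dry.
4. PMMA remains deep in the pores. Check that the lamp delivers about 25 J/cm² at 254 nm, then soak in glacial acetic acid for 30 minutes and rinse with water.

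The quickest test is to split one template into four. Plate one piece as usual, one prewetted, one etched and prewetted, and one prewetted after repeating the UV and acid. Use the same potential and masked area, and see which treatment restores the current. If none does, poor cylinder continuity is the likely answer. Confirm it with a cleaved SEM cross-section through both plated and empty areas, where the nickel conveniently marks the connected pores.

For the next batch, include a 35 to 40 nm film, which is much easier to open all the way through. If you need the full wire length, align the cylinders with an electric field of roughly 30 to 40 V/µm during annealing, or fall back on anodic alumina templates.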